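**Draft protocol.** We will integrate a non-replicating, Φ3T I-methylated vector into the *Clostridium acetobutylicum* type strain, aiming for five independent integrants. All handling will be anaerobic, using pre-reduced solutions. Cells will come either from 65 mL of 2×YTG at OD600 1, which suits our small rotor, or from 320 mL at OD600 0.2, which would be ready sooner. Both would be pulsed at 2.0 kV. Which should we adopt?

**Comments.** Oxygen is the usual fear with this organism, but your handling already excludes it.

The options supply equal biomass at different stages of growth. Equal numbers of cells needn't be equally transformable, and any shortfall matters most when DNA entry must be followed by a rare second event. Here that event is recombination. Even good preparations yield only 10–20 integrants, so the denser culture could give none, and you might blame a sound vector.

Take the second option. Early harvest, combined with the handling below, can give thousands of times more transformants, perhaps because young cells take up DNA more easily. Not all laboratories find this, so include the final check.

1. Add 10 mL of vigorously growing starter to 310 mL of medium, and harvest at OD600 0.2–0.25.
2. Divide among six tubes and wash twice in ice-cold anaerobic sucrose-phosphate buffer, using 40 mL and then 15 mL per pellet.
3. Resuspend in 1.6 mL in total and add DMSO to 10%.
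4. Pulse 590 µL with at least 10 µg of DNA, and recover for four hours or more.
5. Test the batch with a replicating plasmid. If it gives only about 10³ transformants/µg, recheck harvest density and methylation.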